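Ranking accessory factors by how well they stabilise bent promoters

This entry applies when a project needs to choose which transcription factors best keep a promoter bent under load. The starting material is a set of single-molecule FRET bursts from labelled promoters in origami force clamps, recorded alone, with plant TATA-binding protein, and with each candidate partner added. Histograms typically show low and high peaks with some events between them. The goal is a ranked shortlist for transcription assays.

1. Run each labelled promoter as a free duplex too, both alone and with every protein mixture. Keep buffer, concentrations and burst selection identical. This step matters most, because some intermediate density arises only when protein meets origami. Protein-free blanks miss it, and dual-channel burst selection need not remove it.

2. Assign unbent and bent positions from the duplex for each combination. A real bent complex can lie at middling efficiency, so position alone never justifies rejecting a peak. Overlap makes its area less certain.

3. Cut the spring strand to make a zero-force origami. This separates the carrier's influence from that of tension.

4. Compare all conditions. Call the density background only if duplexes lack it and it persists on origami across promoters, proteins and forces, including zero. If it appears on duplexes or changes systematically with force or partners, do not fix it. Examine dye effects, a real intermediate, or exchange with dwell times comparable to or shorter than a burst.

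5. Once background is established, fit blanks with one Gaussian and protein samples with unbent, bent and fixed-area middle Gaussians. Take the fixed value from normalised histograms whose outer peaks are well resolved. A free area can steal real signal, and no component at all can distort the main peaks.

6. Rank partners at matched force by f = A_bent/(A_bent + A_unbent), where A is peak area. Counting a background fraction m as bent adds m(1 − f). With m = 0.10, a true 20% would read as 28%, flattering weak stabilisers most.

7. Confirm that one area gives acceptable residuals throughout, then repeat the ranking over a plausible range of areas. Treat partners that swap places as unresolved.

8. Report the component and controls without calling it a bending state. Its cause is unknown and its irrelevance is inferred, so establish its presence, position and size for each construct.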